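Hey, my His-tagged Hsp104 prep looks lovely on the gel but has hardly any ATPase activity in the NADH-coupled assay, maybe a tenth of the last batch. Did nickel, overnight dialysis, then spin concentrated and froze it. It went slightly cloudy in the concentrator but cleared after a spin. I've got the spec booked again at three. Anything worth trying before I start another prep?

Yes, remeasure the protein concentration first. The cloudiness was probably Hsp104 aggregating, so you may be adding much less than you think. Thaw an aliquot, spin it hard for ten minutes in the cold, and run a Bradford on the supernatant. What remains could still be inactive, which a gel won't show.

At three, add a little ADP to the mix without Hsp104. A340 should fall rapidly, and if it doesn't, replace the PEP and coupling enzymes. Then compare both batches at equal protein, if you have any old stuff left, using fresh, neutralized 5 mM ATP and 10 mM magnesium chloride at pH 7.5. Keep salt around 20 mM, counting what comes in with the protein, and try two or three protein concentrations, since high salt and dilution both weaken the hexamer.

If both batches are slow, suspect the assay. If only the new one is, spin desalt it into fresh buffer with 1 mM DTT and retest.

If that doesn't help, I'd prep again. Swap overnight dialysis for quick desalting, include 10% glycerol, concentrate in short spins with mixing between them, and snap freeze small aliquots. Assay a sample after each step so you can see where any activity goes.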